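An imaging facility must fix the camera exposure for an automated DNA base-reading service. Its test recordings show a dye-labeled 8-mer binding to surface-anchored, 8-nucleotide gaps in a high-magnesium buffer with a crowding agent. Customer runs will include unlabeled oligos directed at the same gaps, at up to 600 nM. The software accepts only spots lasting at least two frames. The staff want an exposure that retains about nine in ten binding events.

A probe's visit ends by whichever exit comes first, and free complementary oligo can add an exit. At 100–600 nM it can shorten visits markedly, even where no toehold was designed. An exposure chosen from probe-only recordings, on the assumption that competitors merely fill vacant gaps, may therefore be too long.

1. Let the probe alone leave at rate 1/τ₀, where τ₀ is its mean dwell.

2. Suppose productive encounters with competitor occur in proportion to its concentration C. Independent rates add, giving the trial model 1/τ = 1/τ₀ + kC.

3. Obtain k from data, because the slow toehold-free rates of long duplexes are a poor guide. Titrate matched and single-mismatch oligos separately, including zero, with fast imaging. Fit dwells at every concentration and plot 1/τ against C. For two components with populations a₁ and a₂, use τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂).

4. For exponential dwells, the fraction outlasting a detection threshold t is exp(−t/τ). Retaining 90% requires t of about 0.1τ, so a two-frame rule needs frames of about 0.05τ. With two components, weight their surviving fractions by population.

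5. Use the shortest dwell among the intended conditions. If competitor halved τ, an unchanged exposure would lose nearly twice as many events, and the frame time would need to be halved.

6. Measure event frequency separately for both oligos. Blocking and missed events both lower it, so see whether faster frames recover events. Finish without competitor to test for site loss.

7. At the chosen exposure, confirm that localizations per molecule, which scale as frequency times dwell, still distinguish match from mismatch.

Support for shortening is strongest for one short gap in crowded, high-magnesium buffer, and experience elsewhere is mixed. Displacement is also unproven, since blocked rapid rebinding could look the same. Check the slope on this instrument, and keep the probe-only dwell if it is flat.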